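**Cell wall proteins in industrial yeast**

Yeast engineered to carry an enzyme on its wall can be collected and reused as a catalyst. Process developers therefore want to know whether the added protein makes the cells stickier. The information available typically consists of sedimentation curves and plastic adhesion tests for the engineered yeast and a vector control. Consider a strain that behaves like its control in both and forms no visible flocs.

Such a strain may still be difficult to separate after collection. Sedimentation reveals clumps formed in suspension, and plastic adhesion reveals attachment to a surface. Neither reproduces the close contact within packed cells.

The appropriate test follows the dispersal of an intact pellet. Equal volumes of density-matched cultures are centrifuged in identical tubes, which go directly onto a roller with the supernatant still inside. The pellets must not be resuspended, since their resistance is the property being measured. Optical density is sampled near the top over time and summarized as

AUC = Σ (tᵢ₊₁ − tᵢ) × (ODᵢ + ODᵢ₊₁)/2.

Consistently smaller areas in at least three independent experiments indicate slower dispersal, provided that fully mixed tubes have comparable densities afterwards. Stronger cell associations are one explanation, alongside altered packing and adhesion to the tube.

The method rests on sparse bacterial evidence. For yeast, five minutes at about 3,200 × g and two hours at 33 rpm are therefore provisional. The spin and sampling should be adapted until control turbidity rises over several readings.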